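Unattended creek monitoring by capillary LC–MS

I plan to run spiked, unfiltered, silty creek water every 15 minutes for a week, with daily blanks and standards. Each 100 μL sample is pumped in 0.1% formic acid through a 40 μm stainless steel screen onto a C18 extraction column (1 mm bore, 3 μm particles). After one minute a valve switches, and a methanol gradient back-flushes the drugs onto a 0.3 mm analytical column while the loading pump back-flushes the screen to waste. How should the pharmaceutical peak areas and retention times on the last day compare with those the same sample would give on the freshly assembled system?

They are unlikely to match. Expect rising pressure, drifting and probably later retention, and distorted peaks with smaller or erratic areas. The system may well stop on overpressure before the last day.

A 40 μm screen passes clay and much of the silt, whereas a 3 μm packing and its frits catch particles down to roughly a micrometre. Back-flushing the screen removes only the coarse material. The fines collect at the extraction column inlet, and any dislodged during elution go straight onto the 0.3 mm column, which is never back-flushed.

A week means about 670 injections, or 67 mL of water. Assuming roughly 50 mg/L of fine solids, that delivers about 3 mg, or a couple of cubic millimetres of sediment, to inlets with areas of only 0.8 and 0.07 mm². That is ample to block them. Daily standards would reveal the deterioration but could not prevent it.

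Add a back-flushed filter of about 0.5 μm ahead of the extraction column, and check pressure and drug recovery with repeated creek injections before leaving it unattended.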